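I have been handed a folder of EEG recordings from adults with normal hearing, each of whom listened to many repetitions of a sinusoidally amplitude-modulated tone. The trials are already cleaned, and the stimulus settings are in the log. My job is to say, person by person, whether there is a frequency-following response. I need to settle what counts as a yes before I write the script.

My first thought is to test the carrier, but the sound also contains sidebands at the carrier plus and minus the modulation frequency. A healthy listener occasionally shows a response only there, and I would miss it. I will list all three frequencies beforehand, discard any on mains harmonics, and test the remaining K against neighboring noise bins at 0.05/K each. Any pass counts as a yes, for everyone. I will write "not detected" only after the clean sidebands have failed too, and even that will not establish impairment.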